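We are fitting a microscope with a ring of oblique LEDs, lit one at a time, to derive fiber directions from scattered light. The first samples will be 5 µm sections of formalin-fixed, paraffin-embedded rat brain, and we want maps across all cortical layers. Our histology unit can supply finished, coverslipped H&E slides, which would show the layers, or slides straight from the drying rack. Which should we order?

Those options differ in what the tissue is sitting in, as well as in color. Any instrument that reads scattering is reading local variations in refractive index, so exchanging the substance around a fiber can change its visibility without changing the fiber. The slide that looks better by eye need not carry more directional information.

The finished slides have had their paraffin replaced by mountant, while those on the rack retain it, and paraffin probably boosts contrast around fibers. I suspect the finished ones would give you a handsome corpus callosum and patchy cortex, sending you off to redesign optics that were working properly.

Order them from the rack. In computational scattered light imaging, which your design closely resembles, waxed sections give strong scattering and both white and gray matter orientations. Xylene costs you the gray matter, and staining returns only a portion. That finding is largely qualitative and comes from other hardware, so verify it on yours.

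Ask for drying below the wax's melting point, with no solvents or mountant. Set the exposure on a waxed slide, which may need only a small fraction of the usual time, and keep it the same for every LED. After scanning, have that slide stained and scan it again. White matter directions should agree, the waxed scan should cover more of the cortex, and the stain will give you your layers.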